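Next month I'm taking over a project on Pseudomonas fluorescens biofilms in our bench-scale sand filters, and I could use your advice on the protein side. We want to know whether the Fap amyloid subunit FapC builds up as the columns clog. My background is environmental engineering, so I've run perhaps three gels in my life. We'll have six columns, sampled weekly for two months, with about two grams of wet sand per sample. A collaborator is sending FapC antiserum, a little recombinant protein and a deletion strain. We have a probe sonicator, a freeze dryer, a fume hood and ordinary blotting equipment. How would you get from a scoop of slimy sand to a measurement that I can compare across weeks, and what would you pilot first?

I'd detach the biofilm, dissolve its amyloid in formic acid, and run Westerns against recombinant FapC. The acid matters because Fap fibers survive boiling in SDS and won't enter a gel.

Sample at a fixed depth, record head loss, and freeze at -80 °C. Sonicate each sample on ice in 4 mL of 10 mM Tris, pH 8, starting with six 10-second pulses. Let the sand settle, collect the liquid, repeat and pool. Dry and weigh the sand.

Save some extract for total protein and freeze-dry 1 mL portions. Add 100 µL of 98% formic acid in the hood, leave 20 minutes, and evaporate there under nitrogen, since the acid can damage freeze dryers. Dissolve in reducing sample buffer, adding Tris base if it turns yellow.

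Run 12% gels with weeks randomized, four acid-treated standards and a pooled reference. Report FapC per gram of dry sand and per milligram of protein, which distinguishes enrichment from simply more biomass.

Pilot first on wild-type and deletion cultures, with and without acid. You want a wild-type-only band that strengthens with acid. Then use spare column sand to check triplicate agreement, spike recovery and whether a third sonication releases more. If signal is weak, pellet the whole extract and acid-treat that. Dot blots are quicker for 48 samples, provided deletion-strain biofilm on sand reads blank.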